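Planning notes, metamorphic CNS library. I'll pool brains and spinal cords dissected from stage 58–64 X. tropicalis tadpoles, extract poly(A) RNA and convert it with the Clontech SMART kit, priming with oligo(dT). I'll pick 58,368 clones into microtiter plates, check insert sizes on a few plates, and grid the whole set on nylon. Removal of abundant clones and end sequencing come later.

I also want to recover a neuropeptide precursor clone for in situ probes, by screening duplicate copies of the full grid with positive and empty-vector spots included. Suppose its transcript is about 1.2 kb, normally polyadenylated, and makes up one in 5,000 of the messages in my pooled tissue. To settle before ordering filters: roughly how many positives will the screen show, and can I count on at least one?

Oligo(dT) priming copies polyadenylated messages roughly in proportion to their abundance, and 1.2 kb is comfortably within the range that SMART reverse transcribes and amplifies well. Since the grid is made before abundant clones are removed, it is close to a random sample of the message pool. That gives 58,368 ÷ 5,000, or about 12 expected clones.

Could ribosomal, mitochondrial or bacterial inserts take up enough wells to matter? Dissected CNS carries few bacteria, and poly(A) selection followed by oligo(dT) priming excludes most rRNA. Mitochondrial transcripts are polyadenylated and will come through, but losing roughly 10–30% of wells to these and empty vectors still leaves 8–10 positives. Even losing half would leave about six, with a Poisson chance of none of only 0.3%.

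I should therefore see roughly ten positives, plausibly 5–17, and can count on at least one for practical purposes. The duplicate filters carry the same clones, so they confirm hits without adding any. I'll order the filters, pick spots positive on both, and sequence a few to choose a probe template.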